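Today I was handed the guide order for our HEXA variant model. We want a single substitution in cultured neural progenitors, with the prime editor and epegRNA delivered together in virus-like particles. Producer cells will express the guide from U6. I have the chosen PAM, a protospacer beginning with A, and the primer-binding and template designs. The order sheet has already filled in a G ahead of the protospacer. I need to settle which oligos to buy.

That prefilled base makes the spacer 21 nucleotides long. It is meant to help U6, but my progenitors will get only the editor and guide that fit in the particles, with nothing to replenish them. Guide tends to run short, and a protruding G probably makes it load less well. At some sites I could be left with just a third to a fifth of the editing.

I will therefore order the native 20-mer starting with A, plus a 20-mer in which G replaces that A. I must also read through the vector junction, since the cloning overhang could put the G straight back.

I cannot predict the winner, because the effect depends on sequence and is known from only a few sites in cultured cells. I will keep the sheet's version as a comparator, prepare all three together, and titrate equal particle numbers in replicate. Around day three I will sequence, divide correct reads without indels by total aligned reads, and choose using the doses that have not saturated.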